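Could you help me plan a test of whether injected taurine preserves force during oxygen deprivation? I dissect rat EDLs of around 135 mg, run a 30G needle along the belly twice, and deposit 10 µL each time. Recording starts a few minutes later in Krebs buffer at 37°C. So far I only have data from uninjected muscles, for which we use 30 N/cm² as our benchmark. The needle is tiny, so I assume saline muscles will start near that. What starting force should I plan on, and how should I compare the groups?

Plan on about 21 N/cm², which is your benchmark multiplied by 0.7. Running that needle down an EDL twice takes away roughly 30% of its maximal force, far more than its width suggests. One unproven explanation is that the shaft meets many slanting fibers along its route and each puncture puts a whole fiber out of action.

First, measure the loss in your own hands, because the estimate comes from little data. Run an untouched group, a group that gets both insertions without fluid, and a saline group, all with the same interval from dissection to recording. The drop from the first to the second is due to the needle. Any further drop in the third is due to fluid, and at your volume I would expect none that you could detect.

Second, make those comparisons with tetani at 100–200 Hz. Responses at 1 or 60 Hz may look reassuring despite the damage.

Third, check that untouched muscles reach about 30 N/cm² and that the dry and saline groups are similar. If so, use your saline-to-untouched ratio from then on. If saline is clearly worse than dry insertion, look at its composition and the volume delivered.

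Fourth, standardize how many insertions you make, how far they go and in which direction. Should you need more force, cut their number or length before you cut the volume.

Fifth, compare taurine with saline. Take every baseline after injection, and calculate retention as force after hypoxia divided by that baseline. Punctured controls can retain much the same fraction as untouched ones despite starting lower. A taurine baseline a little under two-thirds of your benchmark would not alone establish toxicity.

Finally, present absolute specific force alongside retention. Taurine could improve the percentage while the muscles still finish weaker than those you never injected.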